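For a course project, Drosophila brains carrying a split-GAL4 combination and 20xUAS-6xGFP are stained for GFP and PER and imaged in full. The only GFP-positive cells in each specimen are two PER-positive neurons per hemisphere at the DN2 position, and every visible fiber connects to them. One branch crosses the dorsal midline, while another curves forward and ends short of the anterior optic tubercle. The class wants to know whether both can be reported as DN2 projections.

**1. Under what conditions do labeled fibers get credited to the wrong clock neurons?**

This happens when a broad driver is narrowed with GAL80 and the outcome is inferred from gene expression alone. Repression can fail in whole groups. Clk206-GAL4 with cry-GAL80, for instance, can leave CRY-positive s-LNvs and DN1as visible beside DN2s. In such material, every parent cell type remains a candidate until it is seen to be unlabeled. The known arbors of unwanted cells are accounted for first, and the rest is confirmed with cleaner drivers.

**2. Do those conditions hold for these specimens?**

No, they do not. Nothing here depends on GAL80 repression, and the class has already observed which cells carry the reporter. Position and PER identify all of them as DN2s, and no fiber comes from another source.

**3. How should the class complete the analysis?**

They should follow each branch from the somata to its tip, record the regions it crosses, and report both as DN2 projections. Assignment by exclusion would add nothing.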